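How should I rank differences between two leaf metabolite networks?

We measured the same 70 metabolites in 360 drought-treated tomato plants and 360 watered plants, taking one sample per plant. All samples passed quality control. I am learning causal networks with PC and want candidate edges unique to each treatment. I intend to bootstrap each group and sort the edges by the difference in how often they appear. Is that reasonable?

Best answer: Yes, go ahead. This kind of comparison needs extra thought when one group has many more observations than the other. The bigger group then reveals weak shared edges that the smaller one misses, so they look treatment-specific. In that case, you would keep both bootstraps at full size when seeking edges unique to the bigger group, and subsample the bigger group only when seeking edges unique to the smaller.

You have 360 plants on each side, so neither treatment has that advantage and there is nothing to match.

Draw 360 plants with replacement from each treatment, run PC with identical settings, and repeat many times. For each edge, record the fraction f of fits containing it. Sort by f(drought) − f(watered) for drought-only candidates, and reverse the sign for watered-only candidates. The same fits serve both lists.

These scores are heuristic, so do not report them as probabilities. If you need a cutoff, simulate plausible network pairs with 360 observations each and pick the value that maximizes F1.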